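A speaker says "bed" into a microphone, while software set to cancel her vowel's natural variation feeds the word to her headphones. Much of the variation can survive, probably through tracking and filtering errors. A treatment meant to abolish something may only reduce it, so the remainder needs measuring where it is received.

Exercise.

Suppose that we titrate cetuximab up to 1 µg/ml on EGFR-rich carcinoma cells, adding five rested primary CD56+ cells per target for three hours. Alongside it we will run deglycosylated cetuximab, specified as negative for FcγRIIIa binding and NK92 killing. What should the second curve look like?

Solution. Removing the glycan, like setting the software, is an intended abolition, and nobody has measured what reaches the listener, here the primary cell. The likeness is one of logic only. These listeners are also far more sensitive than NK92, so a remainder could lift the curve and be mistaken for Fc-independent killing.

Suspect a rise at high doses. Deglycosylated trastuzumab is negative in both screens, yet with primary cells it acts about 200-fold more weakly than its parent, reaching some 40% of the parent's lysis by 1 µg/ml. Cetuximab needs its own figures. Run both forms at identical tenfold dilutions within each donor, subtract lysis without antibody from both, and accept the deglycosylated form as inactive only at doses where nothing remains.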